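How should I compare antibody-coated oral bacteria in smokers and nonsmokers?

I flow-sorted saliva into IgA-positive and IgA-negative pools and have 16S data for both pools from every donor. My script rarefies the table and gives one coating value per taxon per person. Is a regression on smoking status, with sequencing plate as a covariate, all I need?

Best answer: You need one more column. Using read counts from before rarefaction, give each donor rel_depth = log2(positive-pool reads / negative-pool reads). Rarefying equalizes totals, yet coating values may still reflect which pool was sequenced deeper, and that can pass for a smoking effect. Run coating ~ smoking + rel_depth + plate, test the new coefficient, and report how the smoking estimate moves. Its importance in saliva is uncertain, and it matters little if all pairs are balanced. Plot rel_depth by smoking status too, because regression cannot untangle groups that barely overlap.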